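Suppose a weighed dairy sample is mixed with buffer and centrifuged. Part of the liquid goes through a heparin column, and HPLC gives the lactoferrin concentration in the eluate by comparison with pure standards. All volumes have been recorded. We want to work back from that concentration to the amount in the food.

The peak comes only from protein that was both released and captured. Food components can hinder release, while calcium inhibits capture.

An eluate of V mL at C µg/mL holds CV micrograms. Multiply by D, total extract volume over volume loaded, and convert for m grams of food:

Result in mg/100 g = CVD / (10m).

With released fraction E and column yield B, this equals content × E × B. External standards reveal neither factor. Adding a known amount A raises the result by A × E × B, so:

Recovery (%) = 100 × (spiked − unspiked) / A.

Measure this for every product, starting with two warm extractions in 0.2 M phosphate, pH 8. That buffer often succeeds, although recovery from partially hydrolysed formula varies between laboratories without a tested explanation.

Below roughly 90%, address both factors with phosphate containing 2 M urea, 80 mM NaCl, 4 mM EDTA and 0.16% Tween 20 at pH 6.0. Binding survives the urea, the additives act best jointly, and higher pH lowers their yield. These claims rest on one laboratory, so measure recovery again. Because residues retain protein, consider two or three extractions below 100 mg/100 g.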